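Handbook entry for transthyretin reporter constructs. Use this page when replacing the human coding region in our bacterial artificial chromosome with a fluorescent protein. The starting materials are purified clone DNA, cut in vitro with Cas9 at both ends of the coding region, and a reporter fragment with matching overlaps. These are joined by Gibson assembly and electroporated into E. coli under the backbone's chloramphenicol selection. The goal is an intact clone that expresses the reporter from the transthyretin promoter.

Assemble as usual. Orientation can undermine recovery when a temporary rpsL-kanamycin cassette must propagate at this locus. Direct assembly creates no such intermediate, so there is nothing to reverse or build both ways.

1. Point the reporter in the gene's direction, because it depends on the gene's promoter.
2. Handle the assembly with wide-bore tips, because large DNA shears easily.
3. Screen both junctions by PCR, because uncut parent also survives chloramphenicol.
4. Run a pulsed-field digest and sequence the insert and junctions, because PCR alone misses rearrangements and small errors.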